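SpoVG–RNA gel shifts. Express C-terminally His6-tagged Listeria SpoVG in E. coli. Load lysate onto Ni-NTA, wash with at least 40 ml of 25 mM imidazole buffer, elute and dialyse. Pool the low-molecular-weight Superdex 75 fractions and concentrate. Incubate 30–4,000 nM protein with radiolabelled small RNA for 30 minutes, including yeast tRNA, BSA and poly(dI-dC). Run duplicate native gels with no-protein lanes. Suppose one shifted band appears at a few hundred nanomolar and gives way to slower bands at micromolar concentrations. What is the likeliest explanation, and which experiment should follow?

A shifted band shows that something in the preparation binds the RNA, so the first question is what travels with SpoVG. E. coli Hfq is a credible passenger, because it binds nickel resin through its own histidines and binds many small RNAs at nanomolar concentrations. Roughly one Hfq hexamer per hundred SpoVG molecules could produce a shift in this range.

The long 25 mM imidazole wash should remove some Hfq, though perhaps not all, and dialysis would retain the rest. Gel filtration is the more decisive step. Hfq is a stable hexamer of about 67 kDa, larger still with bound RNA, and should elute early from Superdex 75. SpoVG, at roughly 12 kDa per subunit or 25 kDa as a dimer, elutes later. Pooling the low-molecular-weight fractions therefore leaves most remaining Hfq behind, and concentrating the pool does not enrich it relative to SpoVG. Any trace must then act in the presence of competing tRNA. Hfq is consequently an unlikely source of the shifts.

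The labelled RNA can next remain free, enter a defined complex or become trapped in aggregates. Aggregation would tend to give smears or label in the wells, whereas discrete bands appearing in sequence suggest increasing occupancy. The tRNA and poly(dI-dC) reduce indiscriminate binding, although weaker sites can still fill at micromolar protein.

The likeliest explanation is that SpoVG binds the RNA with an apparent affinity of a few hundred nanomolar, and that further SpoVG units then load at additional sites or onto the first complex. The next experiment should be a competition gel shift at a concentration giving the single band, titrating unlabelled copies of the same RNA against an unrelated RNA of similar length. Preferential competition would establish specificity, after which truncations or footprinting could distinguish multiple sites from protein oligomerisation.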